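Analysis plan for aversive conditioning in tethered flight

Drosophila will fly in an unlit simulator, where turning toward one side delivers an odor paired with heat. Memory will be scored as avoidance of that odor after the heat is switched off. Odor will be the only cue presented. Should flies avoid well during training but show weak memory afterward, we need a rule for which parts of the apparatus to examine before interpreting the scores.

Avoidance that disappears with the heat would point to pattern elevation and head pitch if flies were learning colors or bar positions on black, where patterns at or below eye level can yield little memory. These flies are learning an odor and have no visual pattern to position, so ordinary troubleshooting applies. We will verify odor concentration, airflow, valve timing and clearance, check untrained odor responses, and measure the heat's aim, intensity and timing. We will correct any fault, repeat with fresh flies, and analyze odor preference as planned.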